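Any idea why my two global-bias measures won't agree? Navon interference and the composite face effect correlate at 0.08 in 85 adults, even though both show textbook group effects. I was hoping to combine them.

Most likely nothing is broken, but I wouldn't combine them. Two explanations probably apply together:

1. They measure different things. Holistic face processing generally relates weakly to Navon performance, and your 95% interval is roughly -0.14 to 0.29.
2. Both are noisy difference scores. Strong group effects can coexist with unreliable rankings of individuals.

To tell these apart, calculate each effect's split-half reliability over many random splits, with Spearman-Brown correction, and check the scatterplot for outliers. If both reliabilities reach about 0.7, treat the measures as distinct. If either is below about 0.5, your correlation says little, so add trials next time and use the complete composite design if you haven't already.

For now, report them separately. If you need one global-bias score, pilot hierarchical figure matching on its own, in two sessions a week apart. It barely correlates with Navon bias but tends to be more stable, whereas Navon scores can shift from week to week even when their split-half reliability is good.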